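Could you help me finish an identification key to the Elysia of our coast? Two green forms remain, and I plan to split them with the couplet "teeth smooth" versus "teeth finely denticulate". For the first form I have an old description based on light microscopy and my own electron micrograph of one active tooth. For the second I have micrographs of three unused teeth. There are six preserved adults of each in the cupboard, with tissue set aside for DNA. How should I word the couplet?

Hold the couplet until you know that your first form lacks denticles throughout its radula. One Elysia can have a smooth active tooth and denticulate older teeth, so it could key out both ways. The old description cannot settle this, because light microscopy can miss fine denticles.

Mount the radulae of both forms on their sides and number the teeth outward from the active one. Take scanning electron close-ups of every accessible, fully formed edge, through the ascending limb and right to the end of the descending limb, even if the first few agree. Score each position as denticulate, smooth or unscorable. Tilt before accepting smooth, and count hidden, dirty or broken edges as unscorable. Tabulate denticulate over scorable teeth for each limb of each adult.

If any animal has both states, write "smooth or finely denticulate within one radula", illustrate both, and build the couplet on other differences. Compare tooth tips, pericardium, dorsal sinuses and reproductive anatomy, checked against DNA. If the contrast holds throughout, include it, stating coverage and resolution. Nobody knows how common mixed radulae are, so use all your adults.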